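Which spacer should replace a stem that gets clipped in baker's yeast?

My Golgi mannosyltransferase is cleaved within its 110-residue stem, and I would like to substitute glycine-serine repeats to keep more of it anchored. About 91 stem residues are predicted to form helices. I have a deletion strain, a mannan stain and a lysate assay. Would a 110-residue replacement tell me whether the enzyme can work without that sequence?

It would if it worked, but a failure might make you abandon a perfectly replaceable stem. Helices are compact, and the same number of flexible residues can reach roughly twice as far. An enzyme can lose activity on an oversized spacer, or on a very short one, yet work well in between.

Have three versions synthesized, with about 6, 58 and 110 residues. The middle one is your best bet. It comes from (1.5 × 91 ÷ 3.5) + 19, which converts the helical residues to extended ones by their spans in ångströms and adds the remainder. This is a rough guide with little evidence behind it, so keep the flanking sizes.

Put each into the deletion strain, with wild type as the reference. Compare mannan staining, localization and activity per amount of enzyme, including clipped species that should retain the complete catalytic domain.

Let the winner answer your question. Any full rescue means that activity can do without the sequence in those conditions. Otherwise, explore sizes close to the winner. Before adopting it, run a cycloheximide chase, because an active replacement may still be short-lived.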